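Withholding food from frog larvae is meant to show how efficiently they turn yolk into tissue. Even in clean-looking water, however, their guts can fill, possibly with microbes or debris. Mass credited to yolk may then include swallowed material.

Crosslinking two engineered cysteines tests what locking a protein's shape does. But the untreated protein can act locked already, probably because the cysteines bond spontaneously, so locking seems less important than it is.

In both, withholding an input fails to ensure its absence.

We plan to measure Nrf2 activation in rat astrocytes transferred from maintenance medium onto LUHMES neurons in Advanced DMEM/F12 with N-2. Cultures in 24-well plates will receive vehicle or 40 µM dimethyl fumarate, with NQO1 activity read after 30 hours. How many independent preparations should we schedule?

The roles match, although the mechanisms differ.

| Case | Supposed baseline | Possible hidden input |
|---|---|---|
| Larvae | Unfed | Debris |
| Protein | Unlocked | Spontaneous bond |
| Astrocytes | Vehicle | Neuronal medium |

An elevated vehicle reading would shrink induction, and we could spend every preparation confirming a false negative.

In human astrocytes, this medium can raise basal Nrf2 through an unidentified ingredient, leaving Keap1-directed activators ineffective in co-culture. Rat cells need checking before anything is scheduled. Compare vehicle and drug on astrocytes alone in maintenance medium, the intended medium and Neurobasal with B-27. If the intended medium gives a high baseline and about 1-fold induction, replace the base first. Confirm differentiation and induction in the new co-culture, and let its effect and variance determine the number of preparations.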